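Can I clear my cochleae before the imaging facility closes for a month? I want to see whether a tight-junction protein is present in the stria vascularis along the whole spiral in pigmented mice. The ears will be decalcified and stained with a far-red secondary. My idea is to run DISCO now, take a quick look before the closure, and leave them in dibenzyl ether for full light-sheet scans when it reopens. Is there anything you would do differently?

I would clear them in ethyl cinnamate. On your plan, the quick look could be fine and the final scans badly misleading. Leave stained cochleae from pigmented mice in dibenzyl ether for over one to two weeks and nearly every one develops fluorescence in the stria that does not reflect your target. It mainly affects far-red and near-infrared and can be stronger than true staining, so you could see a positive stria from base to apex even if the protein were absent.

Is the long stay in that solvent responsible? I think it very likely is. Does the light come from a change in the pigment, which can fade meanwhile, or from antibody dye pooling there? My guess is that either could produce it, so I would not count on a change of secondary to rescue you.

Ethyl cinnamate can preserve both signal and background for up to several weeks. You also get more reliable labelling and better contrast against background, although the cochleae will be a bit less transparent and the pigment may still show.

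Keep everything at room temperature. Put the stained ears through 20, 40, 60, 80 and 100% ethanol for an hour at a time, change to fresh 100% ethanol for the night, and then give them at least one night in ethyl cinnamate.

Carry a few ears through the whole process with no primary antibody. Use your session before the closure to image them on their first day, and repeat with exactly those settings when you scan the rest. Whatever they have gained in the stria is nonspecific. That comparison becomes essential if the closure overruns.

If you cannot do without DISCO's transparency, postpone clearing until you can scan within a week. Otherwise, put this batch into ethyl cinnamate and book the first slot after reopening.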